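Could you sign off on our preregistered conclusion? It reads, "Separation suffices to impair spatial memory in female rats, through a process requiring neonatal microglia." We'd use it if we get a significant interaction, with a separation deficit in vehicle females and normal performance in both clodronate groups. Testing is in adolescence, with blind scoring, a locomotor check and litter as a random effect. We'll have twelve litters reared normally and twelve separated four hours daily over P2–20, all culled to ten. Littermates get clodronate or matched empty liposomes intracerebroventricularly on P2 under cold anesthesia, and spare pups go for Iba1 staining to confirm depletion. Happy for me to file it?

Twelve litters per rearing condition, with litter in the model, deals with pseudoreplication. Culling equalizes litter size, blind scoring and the locomotor check cover the obvious behavioral artifacts, and Iba1 will show whether depletion worked. The word I hesitate over is "suffices," given what a vehicle female actually goes through.

On P2 she is taken from her dam, chilled until she stops moving, and has a needle passed into her brain. Her microglia encounter the wound and engulf a load of empty liposomes. She is rewarmed, and that same day begins nineteen days of separations. Her microglia therefore meet separation having just been exposed to cold, injury and particles, any of which might prime them. Her normally reared counterpart has the same procedure, so their comparison fairly shows the effect of separation in injected animals. But no tested female experiences separation alone.

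Suppose separation harms memory only after such an early insult. Normally reared vehicle females would perform well, separated vehicle females would be impaired, and clodronate would prevent the deficit by removing the primed cells. That is exactly your predicted interaction, in a world where separation does not suffice. I cannot say that priming will occur, but the planned result would not distinguish it from your interpretation, and microglia are the very cells most likely to register the procedure.

The remedy fits within the existing litters. Ten pups should give about five females, and preferentially keeping females at culling can help. That leaves room for at least one per litter to receive neither cold anesthesia nor an injection, while otherwise sharing her sisters' rearing and testing, though it will use some of your spares.

Please add those uninjected females in both rearing conditions before filing, and make the sentence conditional on a separation deficit in them as well. If they show it alongside the predicted interaction, I am happy with your conclusion. If they do not, the registered wording should be that separation impairs spatial memory in neonatally anesthetized and injected females, and that microglial depletion prevents this deficit.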